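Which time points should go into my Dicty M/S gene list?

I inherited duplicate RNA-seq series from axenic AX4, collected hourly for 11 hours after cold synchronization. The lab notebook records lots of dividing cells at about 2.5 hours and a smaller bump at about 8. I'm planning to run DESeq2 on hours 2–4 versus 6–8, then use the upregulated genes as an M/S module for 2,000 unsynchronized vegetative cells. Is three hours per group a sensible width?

The position of the groups matters much more than their width, and yours are close to backward. Ribosomal protein genes and other G2 growth markers are peaking at hour 3. The M/S markers of undisturbed cells tend to peak at 5–7 hours and have fallen sharply by the time you see division at 8. Your module would probably light up growing G2 cells.

Sliding the early group back won't rescue it. Some replication and mitosis genes peak at hour 1, but few of the usual M/S markers do. A lingering effect of the cold is the likely explanation, though it is untested.

Start instead with 5–7 hours as M/S versus 3 hours as G2, and keep 0–2 hours out of the comparison. Then confirm those windows before running DESeq2.

First, rescale each well-detected gene so its normalized values across the series total 100%. Keep it if its maximum is greater than median + 1.5 × MAD, where MAD is the median absolute deviation, and file it under its peak hour.

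Next, cluster the vegetative cells on their own and pull markers at, say, AUC > 0.8. You want a cluster marked by cytokinesis and one marked by translation and oxidative phosphorylation.

Then test each marker list against each hour's genes with a hypergeometric test. The universe is the genes measured in both datasets. The hours matching the cytokinesis cluster become your M/S window, and those matching the growth cluster become your reference.

Finally, run that contrast and keep the significantly upregulated genes that also peak inside the M/S window.

Plot the module over time. It should go up before the second division and down afterward, without being dominated by ribosomal genes. Don't be alarmed if around 30% of cells score high. S phase takes only about 40 minutes of an 8-hour cycle, but late-G2 cells probably score too, as can glucose-deprived cells that aren't dividing.

This recipe is thinly supported and unbenchmarked, so redo the windows for each strain, medium or synchronization method. Matching the clusters you used is not validation, so try a PCNA reporter.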